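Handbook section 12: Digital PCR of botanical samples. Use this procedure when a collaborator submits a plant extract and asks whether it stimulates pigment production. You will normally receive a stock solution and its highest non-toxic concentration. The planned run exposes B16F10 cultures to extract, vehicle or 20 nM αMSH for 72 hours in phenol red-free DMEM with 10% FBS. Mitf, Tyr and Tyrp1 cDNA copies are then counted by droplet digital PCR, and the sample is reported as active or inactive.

The extract wells contain neither keratinocytes nor added αMSH. Under those conditions a real stimulator can leave all three transcripts unchanged while the positive control responds, and more precise counting cannot recover a rise that never occurred.

1. Add two conditions to the run: 0.2 nM αMSH, and 0.2 nM αMSH together with extract. This pairing, called priming, can reveal the missing response.
2. Use extract close to its non-toxic limit, since a low dose may show little.
3. Confirm that 20 nM αMSH raises Mitf and Tyr, and repair the assay if it does not. Tyrp1 is a poor judge because it may not rise.
4. Confirm that 0.2 nM alone matches vehicle. Lower the dose otherwise, as it is meant to be inactive.
5. Divide each target's copies by β-actin copies. Divide the combination's ratio by the priming-only ratio to isolate what the extract adds.
6. Report a rise with extract alone as active, and a rise confined to the combination as "active with priming".
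7. If neither rises, test in keratinocyte co-culture, which can also expose the response, before issuing an inactive report.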